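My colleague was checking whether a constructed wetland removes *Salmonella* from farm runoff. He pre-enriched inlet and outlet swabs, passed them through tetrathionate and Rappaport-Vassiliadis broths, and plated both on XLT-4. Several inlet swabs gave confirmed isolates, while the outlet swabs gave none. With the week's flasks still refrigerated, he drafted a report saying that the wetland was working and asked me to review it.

Most people would first check the control strain, but healthy cells can grow where environmental ones fail. Both broths can miss *Salmonella* still culturable in the pre-enrichment, imitating removal. He should streak the saved inlet and outlet pre-enrichments directly onto XLT-4 at BSL-2, incubate at 37°C, read at 24 and 48 hours, and confirm suspects. Any confirmed isolate counts, and "not detected" requires every route to be negative. Evidence for wetlands is lacking and recovery may shift seasonally, so he should tally these extra positives every sampling round.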